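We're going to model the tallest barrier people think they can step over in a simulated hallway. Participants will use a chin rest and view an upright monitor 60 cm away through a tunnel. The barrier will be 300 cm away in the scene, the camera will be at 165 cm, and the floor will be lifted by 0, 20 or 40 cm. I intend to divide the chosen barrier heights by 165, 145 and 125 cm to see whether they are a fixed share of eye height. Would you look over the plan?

Those divisors may not be the eye heights your participants experience. On such displays, apparent eye level can fall well away from the vanishing point, and lifting the floor lifts it too.

Add a final block in the same posture. At every floor, have each person bring a horizontal line to apparent eye level eight times, alternating top and bottom starts. Measure the mean's on-screen height above the barrier's current base and multiply by five (300/60) to get subjective eye height. Report barrier height divided by this value alongside your planned ratio, comparing floors within people.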